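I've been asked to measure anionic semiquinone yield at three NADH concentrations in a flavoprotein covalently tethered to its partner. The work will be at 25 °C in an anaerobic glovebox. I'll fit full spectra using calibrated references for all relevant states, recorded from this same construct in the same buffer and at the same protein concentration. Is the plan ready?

Oxygen destroying the radical is the obvious worry, but the glovebox deals with that.

More interesting is my reliance on a fixed signal per molecule, since a wrong value would distort the fitted amounts. Peptide-bearing MRI probes can respond more strongly when concentrated, probably by associating, so a single slope misstates their dilute potency. With flavoproteins, partner binding can lower semiquinone absorbance while raising yield, and free-protein references then undercount the radical.

That error requires the references and the reaction to differ in binding. Mine come from the tethered construct under matching conditions, so whatever the partner does to the spectrum is already included. I'm also making no comparison with free protein.

The plan is ready. I'll record the three reactions, fit the complete spectra with the existing references, including NADH and hydroquinone, and report the fitted semiquinone yields.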